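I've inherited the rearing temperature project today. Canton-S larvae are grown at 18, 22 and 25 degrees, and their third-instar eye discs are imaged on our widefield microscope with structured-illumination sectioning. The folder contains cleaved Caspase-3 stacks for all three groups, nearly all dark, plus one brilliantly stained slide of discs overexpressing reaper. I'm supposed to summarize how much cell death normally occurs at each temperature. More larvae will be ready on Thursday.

My first impulse is to write "low at every temperature," but what supports that? The *reaper* slide tells me that the reagents work when death is forced. This antibody can pass that test and still show very little of the apoptosis in an unperturbed eye disc. All three groups could be dark for the same technical reason, and neither a different microscope nor extra discs would cure that.

I need cleaved Dcp-1 staining before I summarize anything. It can show a row of apoptotic progenitors just ahead of the furrow where Caspase-3 shows little. I shouldn't promise anyone that pattern, though. The case for it is modest, and labs disagree without a known explanation. Our own Canton-S will have to tell me whether it holds here.

On Thursday I will work in this order.

1. I'll split siblings from each temperature between Caspase-3 and Dcp-1 (Cell Signaling, Asp216), beginning with 1:200 for the latter. Two rabbit primaries mean two tubes.
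2. I'll include phalloidin to find the furrow, then collect optical sections through each disc and inspect its anterior edge. If our system can't resolve the labeled cells, I'll book the confocal.
3. I'll draw the eye field anterior to the furrow on each maximum projection, so that the rest of the disc doesn't swamp a local signal.
4. I'll pick a cutoff that captures stained cells and leave both it and the acquisition settings unchanged across temperatures.
5. I'll divide the Dcp-1-positive pixel count in each outline by its total pixel count. That gives me labeled area, which I mustn't describe as a rate.
6. If anything lights up, I'll cross *optix*-GAL4 to a triple *reaper*, *hid* and *grim* knockdown and look for the value to approach zero.

My summary will list marker, location and index by temperature. If Dcp-1 is dark as well, I'll record that both markers detected little under these conditions and leave open how many cells really die.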